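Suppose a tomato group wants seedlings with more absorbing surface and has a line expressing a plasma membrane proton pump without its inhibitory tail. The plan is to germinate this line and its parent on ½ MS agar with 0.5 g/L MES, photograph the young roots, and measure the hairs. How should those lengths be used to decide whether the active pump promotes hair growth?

The detail that matters is the 0.5 g/L MES, which is only about 2.5 mM buffer around a root built to export extra protons.

Start from how a hair gets its length, which is its average growth rate multiplied by the time it spends growing. Acid growth theory predicts that more pumping speeds expansion. But exported protons also enter the agar, so two genotypes on one recipe can end up in different surroundings.

In young Arabidopsis with truncated AHA2, this acidification overturns the expected result. Hairs on standard plates start faster, stop sooner, and finish shorter than wild type. On 10 mM MES they finish longer. Whether tomato does the same is an open question, but a difference on one medium cannot separate the pump's effect on the hair from its effect on the agar. That requires varying the buffer.

1. Prepare the medium with 0.5 g/L MES and with 10 mM MES, both at pH 5.7.
2. Match potassium, since the stronger buffer takes more KOH to adjust.
3. Grow both genotypes on each medium, and measure fully grown hairs at one seedling age.
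4. For each medium, calculate D = mean length in the modified line − mean length in the parent.
5. Test whether D(strong) − D(standard) differs from zero. This is the genotype-by-buffer interaction, and its replicates are seedlings or plates.
6. To gauge acidity alone, grow the parent from pH 5.7 down to 5.0 and look for progressively shorter hairs.

If D is unchanged, confirm with a microelectrode at the root surface that the strong buffer holds the pH, then seek another cause for any difference. If D shrinks or changes sign, keep both media and report that the tomato hair phenotype depends on buffering.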